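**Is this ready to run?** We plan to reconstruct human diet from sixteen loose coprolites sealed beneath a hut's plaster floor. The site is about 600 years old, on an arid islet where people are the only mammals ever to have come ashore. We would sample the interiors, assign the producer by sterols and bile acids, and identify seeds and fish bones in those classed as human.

**Best answer:** Most people would ask about modern sewage seeping in, but you are sampling the interiors of dry, sealed specimens.

What made me pause is that one signature decides whose material this is. A signature can also turn up in a source nobody checked, whose properties then get misattributed. In worms, a genetic switch considered specific to neurons can become active in the ageing gut, so gut effects may be credited to nerves.

With coprolites, the rival is the dog. Specimens with human lipids can be rich in dog DNA, perhaps because dogs ate people's food or faeces, so sites with dogs call for host DNA testing of even ordinary-looking pieces.

That confusion requires another possible producer, and your islet had no dogs or other mammalian scavengers. Assign by lipids, identify the food remains, and report them as human diet.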